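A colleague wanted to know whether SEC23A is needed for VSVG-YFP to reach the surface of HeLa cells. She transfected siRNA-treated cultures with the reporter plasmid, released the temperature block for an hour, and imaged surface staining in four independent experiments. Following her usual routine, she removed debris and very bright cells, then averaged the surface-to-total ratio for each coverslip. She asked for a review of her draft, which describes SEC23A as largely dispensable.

The bright cells were removed from an experiment that left SEC23B in place. That paralog probably exports modest loads adequately, so the discarded cells are where lost capacity should show. As a rough guide from limited evidence, expect transport to fall by about a tenth in modest expressers and nearly a third in high expressers.

She should restore all healthy cargo-positive cells, including surface-negative ones, and rule out detector saturation and limiting antibody. Averaging again would still dilute the defect, so she must also separate the cells by total YFP.

Within each experiment, she can call the top fifth of controls high, split the rest into low and medium, and apply those fixed boundaries to the knockdown. Each class needs at least 50 to 100 cells per condition. Using background-corrected surface-to-total ratios, she should calculate R = knockdown median / control median and report 100 × (1 − R) for every class, with high as the main comparison.

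She should then test log R and log R(high) − log R(low) against zero across experiments, plot transport against expression, and try neighboring cutoffs. Until then, "dispensable" is unsupported.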